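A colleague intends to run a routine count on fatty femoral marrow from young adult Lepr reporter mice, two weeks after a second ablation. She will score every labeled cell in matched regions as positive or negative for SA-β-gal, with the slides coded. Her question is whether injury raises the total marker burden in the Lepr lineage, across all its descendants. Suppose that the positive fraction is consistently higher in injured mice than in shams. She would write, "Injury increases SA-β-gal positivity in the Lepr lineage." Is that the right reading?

Counting all labeled cells together is the standard approach, and its shortcoming is that it cannot say which cell type is stained. That causes trouble when the total is presented as stromal senescence. In repeatedly injured, fatty mouse marrow, much of the signal can belong to adipocytes that inherited the reporter from stroma.

Her question, however, covers the entire lineage. A labeled adipocyte or osteoblast belongs in that total just as much as a labeled stromal cell does. Ancestry defines the population she cares about, and ancestry is what the reporter records. Removing adipocytes would discard part of the burden she means to measure.

The review therefore comes down to ordinary counting practice. She should stain both groups together, apply one threshold throughout, and divide positive labeled cells by all labeled cells for each animal. The comparison should treat mice as the replicates and give the difference with its uncertainty.

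Her sentence names the marker and the population that she will actually measure. If the counts come out as supposed, she should keep the pooled analysis and use the sentence as written.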